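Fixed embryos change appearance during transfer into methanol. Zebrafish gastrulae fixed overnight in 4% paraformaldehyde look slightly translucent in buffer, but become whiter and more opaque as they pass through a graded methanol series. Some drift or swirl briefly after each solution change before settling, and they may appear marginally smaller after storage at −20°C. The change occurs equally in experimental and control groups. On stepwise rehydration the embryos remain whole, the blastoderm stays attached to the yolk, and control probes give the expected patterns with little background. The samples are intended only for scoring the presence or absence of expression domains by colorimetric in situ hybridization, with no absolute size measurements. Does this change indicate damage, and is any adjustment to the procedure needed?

No, this is the normal appearance of embryos going into methanol, and the procedure needs no adjustment. Methanol removes water, extracts some lipid and precipitates proteins, so the embryos, especially their yolks, scatter more light and turn white. The swirling comes from currents and density differences as methanol and buffer mix, and slight shrinkage is expected with dehydration.

The meaningful checks are the ones these samples have already passed: they rehydrate intact, the blastoderm stays attached, and control probes give clean, correct patterns. Real damage would show as crumbling yolks, blastoderms peeling away, or weak and patchy signal from a reliable probe. A small size change shared by both groups has no bearing on whether an expression domain is present.

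The usual handling is all that is needed for the next batch:

- Steps of about 5 minutes each in 25, 50, 75 and 100% methanol are sufficient, followed by one more change of 100% to remove residual water.
- Letting the embryos settle before each change, and leaving a little liquid over them, prevents losses and drying. A wide-bore pipette is gentlest for transfers.
- Storage at −20°C can run from overnight to many months, provided the tubes are tightly capped. Pencil or solvent-resistant labels are worthwhile because methanol removes most marker ink.
- Rehydration through the same series into PBS with 0.1% Tween 20, followed by three or four washes, clears the methanol and limits sticking.

If the yolk's opacity makes a faint domain hard to see after staining, equilibrate the embryos in 70 to 80% glycerol and view them over a white background with light from above. Glycerol also makes gastrulae easy to roll, so each can be checked from all sides before a domain is scored as absent. Developing experimental and control groups for the same length of time keeps those calls comparable. The stored embryos can go straight into the next in situ.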